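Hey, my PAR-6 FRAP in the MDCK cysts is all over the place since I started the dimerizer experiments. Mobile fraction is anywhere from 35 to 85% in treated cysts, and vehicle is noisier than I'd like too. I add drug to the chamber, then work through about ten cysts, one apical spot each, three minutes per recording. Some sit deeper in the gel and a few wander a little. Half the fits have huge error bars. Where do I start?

My best bet is that you're pooling different drug exposures, since ten recordings span at least thirty minutes. Drift and depth probably explain the noisy vehicle.

1. Plot existing mobile fractions against time since addition. A trend only in treated cysts implicates timing. Find when relocalization plateaus and record after that, or stagger dosing across wells, matching vehicle.
2. Register the movies and discard those with focus drift. Next time, choose cysts at similar depths near the coverslip, bleach at the equator and let the chamber equilibrate for thirty minutes.
3. Subtract background and normalize to unbleached apical membrane, keeping spot size and bleach depth consistent.
4. Check that recovery plateaus, because otherwise mobile fraction is poorly constrained. Record for at least five half-times, or report recovery at a fixed time.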